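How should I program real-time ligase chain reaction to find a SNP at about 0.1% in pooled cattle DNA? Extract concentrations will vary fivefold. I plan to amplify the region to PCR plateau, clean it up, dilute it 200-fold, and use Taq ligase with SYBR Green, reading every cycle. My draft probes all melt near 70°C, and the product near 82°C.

Best answer: Uneven input is the obvious concern, but amplifying to plateau largely levels it.

Look instead at the fact that you will measure inside a live reaction. An enzyme keeps working while an instrument collects light, and when products become templates, even occasional mistakes multiply.

Your read must melt the unligated probes, yet they probably still bind wild-type DNA or each other just long enough to be joined. Wild-type wells then cross threshold earlier, and a pool carrying 0.1% can pass for negative.

So program the read as a second ligation step. Even 5–10°C above the probes' predicted Tms, ten extra seconds can worsen detection and quantification limits about threefold, though that size rests on limited evidence. Shorten one probe on each strand to a Tm of 65–67°C, leaving its partner at 69–70°C. Start with 6 seconds of ligation at 54°C, then read near 75°C for the shortest time your cycler reliably allows, perhaps 15–30 seconds.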